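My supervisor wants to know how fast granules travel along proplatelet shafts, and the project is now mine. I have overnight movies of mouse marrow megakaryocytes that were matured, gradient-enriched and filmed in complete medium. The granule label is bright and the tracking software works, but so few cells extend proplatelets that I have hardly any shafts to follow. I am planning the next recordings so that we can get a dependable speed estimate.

Filming in growth medium is standard, but its serum probably leaves me fewer extending cells to track. Proplatelets arise in G1, and starvation apparently keeps cells there. I'll use serum for maturation only, wash immediately after the gradient, and record for 24 hours in warm, serum-free DMEM. My marrow cells can then do without their customary hirudin. Reports from other groups are inconsistent, so I'll split three preparations between the media and check yield and survival. Those serum controls will also show whether starvation alters granule speed.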